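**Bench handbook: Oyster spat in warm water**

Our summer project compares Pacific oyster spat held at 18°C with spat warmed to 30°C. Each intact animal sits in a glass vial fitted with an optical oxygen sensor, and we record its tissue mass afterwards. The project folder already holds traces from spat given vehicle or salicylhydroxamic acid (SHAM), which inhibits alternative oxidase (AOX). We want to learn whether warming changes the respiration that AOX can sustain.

Base the answer on SHAM's effect in the presence of cyanide (KCN). In unstressed animals, a high dose of either drug alone can push consumption to two or three times normal. Stress may cancel or invert that response, so vehicle minus SHAM can falsely suggest that warming switches AOX on.

1. **Pilot several doses, testing SHAM with and without KCN.** Choose the lowest that maximally suppresses cyanide-resistant respiration. Whole spat may need more than isolated mitochondria, and every effective dose may stimulate. Look for stimulation here, because the evidence is narrow and labs disagree.
2. **Run vehicle, SHAM, KCN and both drugs at each temperature.** Use about ten spat per group, with equal solvent and pH so that neither mimics a drug effect. Follow our cyanide safety procedure.
3. **Subtract an animal-free blank for each treatment.** This removes background consumption, although it misses side reactions that need tissue.
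4. **Keep exposure times equal.** Otherwise, duration could pass for a temperature effect.
5. **Fit a drug-by-temperature interaction, including mass and run date.** Because responses can change direction, give each single-drug effect as a signed change from that temperature's vehicle.
6. **Calculate apparent AOX capacity as rate(KCN) − rate(KCN + SHAM).** This is the main result. List rate(KCN + SHAM) as residual consumption. Capacity relies on SHAM's specificity and may exceed the vehicle rate. Normal flux requires oxygen isotope discrimination.
7. **Withhold pathway percentages if either drug stimulates or their separate reductions total well over 100%.** Both show that the effects are not simple shares. Even a flat SHAM response can hide inhibition offset by stimulation.
8. **Test any SHAM-induced rise with catalase.** Suppression would implicate peroxide.
9. **Score valve closure on touch and assay oxidative damage.** Injury can occur without a respiratory change. Attributing it to AOX takes a second inhibitor or a knockout.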